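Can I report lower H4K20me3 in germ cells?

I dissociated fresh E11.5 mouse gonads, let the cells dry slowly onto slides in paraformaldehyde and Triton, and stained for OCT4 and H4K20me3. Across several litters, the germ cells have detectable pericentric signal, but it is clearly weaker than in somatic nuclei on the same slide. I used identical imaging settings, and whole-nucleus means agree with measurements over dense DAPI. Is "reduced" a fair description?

Yes, it is. The time to doubt weak germ cell staining is when it comes from routinely fixed tissue sections at this stage. There the mark can look almost absent despite bright somatic neighbours, and the slides need post-fixing for 30 minutes at 37 °C. Your slides are drying-down nuclear spreads from fresh cells, which is the preparation used to settle that doubt, and it is dependable for histone marks. You need no additional fixation. Report H4K20me3 as reduced but present, and give both intensity measurements for each litter.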